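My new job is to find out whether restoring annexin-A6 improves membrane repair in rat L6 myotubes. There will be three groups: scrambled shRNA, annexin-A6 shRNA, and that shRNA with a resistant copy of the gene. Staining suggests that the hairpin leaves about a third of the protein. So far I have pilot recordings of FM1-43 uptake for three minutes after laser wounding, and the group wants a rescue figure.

A rescue only shows up if I measure the defect properly. Incomplete depletion can give creeping signals or very high plateaus, probably because cells retain different amounts of protein. Up to about half might fit neither category, and forcing a cutoff would bury that uncertainty. My main readout should be whether each cell is still there later.

First I need myotubes. Losing annexin can prevent fusion, so I will transduce about eight hours after switching to differentiation medium and confirm depletion by staining fused cells.

I will plate on gridded glass, photograph the fields, and number targets and untouched neighbors. After wounding in 2 mM calcium at a dose most controls survive, I will record dye entry, then photograph again at one hour. Loss equals missing wounded cells divided by all wounded cells. I want about 100 per group across five independent experiments, with repaired, unrepaired and undetermined traces reported alongside.

Other labs have had mixed outcomes, so I must check this in L6. If untouched neighbors detach, or a viability dye reveals dead cells still attached, attachment is the wrong endpoint.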